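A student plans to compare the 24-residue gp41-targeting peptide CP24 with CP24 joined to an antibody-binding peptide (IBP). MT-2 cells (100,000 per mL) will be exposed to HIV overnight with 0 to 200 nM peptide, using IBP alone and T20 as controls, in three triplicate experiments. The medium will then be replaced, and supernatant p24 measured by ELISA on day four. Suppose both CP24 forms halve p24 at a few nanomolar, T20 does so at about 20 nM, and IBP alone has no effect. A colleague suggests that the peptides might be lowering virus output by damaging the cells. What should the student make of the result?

Let's begin with what a p24 assay assumes. It reports virus production, so it measures antiviral activity only if the treated cells remain capable of producing virus. Our colleague's mechanism is therefore possible in principle, and we need to ask whether these peptides could do enough damage at these doses.

Peptides that damage membranes generally need micromolar concentrations, and gp41-derived fusion inhibitors are usually tolerated well above their active range. We see half-inhibition at a few nanomolar, roughly a thousandfold below where we would expect nonspecific damage, and even our top dose is only 0.2 µM. IBP alone does nothing, and attaching it leaves CP24's potency about the same, so we have no hint that the conjugate has gained a toxic activity. T20 also gives a plausible value for a fusion inhibitor. A viability measurement on uninfected MT-2 cells with the same exposure would document selectivity, but we would expect it to be flat.

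Next we ask whether a format suited to ordinary entry inhibitors also suits a peptide that binds antibodies. Could IBP interfere with the ELISA antibodies and hide p24? Replacing the medium removes most of the peptide days before sampling, IBP alone leaves the signal unchanged, and CP24 works just as well without it. We can set that aside too. The peptides are present during the overnight entry period, which is when a fusion inhibitor needs to act.

The student should read this as real antiviral activity, with cell damage a very unlikely explanation. Both CP24 forms inhibit HIV at a few nanomolar, several times more potently than T20 in this assay, and adding IBP preserves that activity without contributing any detectable inhibition of its own. Whether IBP extends the peptide's lifetime in the body is a separate question.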